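Adipocytes differentiated in culture pellet in some preparations and float in others, so check both fractions before discarding either. Adipocytes from tissue float, which makes it tempting to skim the surface and treat the pellet as progenitors. But with mouse OP9 marrow stromal cells induced for six days, that throws away adipocytes. Expect no floating layer, even long after spinning, and a pellet holding all stages, about 7–40 µm across, including many cells above 35 µm. This rests on qualitative observation.

Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures do yield floating adipocytes. Why preparations differ is unknown: it could be the cells or their handling. The behaviour of longer-induced OP9, other lines or cells in denser media isn't established. Nor should you count on either a pellet or a floating layer to hold all your adipocytes.

For any new culture or condition, spin a small sample as usual and examine the surface, supernatant and pellet for nucleated, lipid-rich cells. Compare counts and sizes with a well-mixed, unspun aliquot to detect losses. Judge maturity by diameter and droplet appearance together, since many small OP9 cells also stain for lipid.

If a floating layer forms, harvesting and washing it is a workable purification. Settings that work include 200 × g for 3 minutes for live, day-14 C3H10T1/2 cells, and 3,500 rpm (the force depends on your rotor) for 25 minutes for fixed, day-19 human marrow stromal cells.

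To purify pelleted adipocytes or select defined sizes, prefer deterministic lateral displacement, which deflects large cells through a micropillar array, to conventional fluorescence sorting. By rough estimates for OP9, expect to lose under a tenth of large cells in a suitable array, against about half in a sorter with a 100 µm nozzle at 10 psi. Depending on the sorter, the high-lipid fraction can lack cells above 30 µm altogether.

Calibrate the array with your own cells. For OP9, a fabricated gap of 42 µm (designed as 36.7 µm) with a one-fifteenth row shift gives a 19 µm cutoff and about 97% purity by size. A stirred, filtered input in medium with 16% Optiprep works. The costs are a custom chip, a modest fall in viability over a three-hour run (unsorted cells left waiting decline similarly), and roughly fortyfold dilution. A gentle spin reconcentrates OP9 cells.

Let the check decide. If adipocytes float, harvest and wash the layer. If they pellet, keep the pellet and sort by size if needed. If they split, keep both.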